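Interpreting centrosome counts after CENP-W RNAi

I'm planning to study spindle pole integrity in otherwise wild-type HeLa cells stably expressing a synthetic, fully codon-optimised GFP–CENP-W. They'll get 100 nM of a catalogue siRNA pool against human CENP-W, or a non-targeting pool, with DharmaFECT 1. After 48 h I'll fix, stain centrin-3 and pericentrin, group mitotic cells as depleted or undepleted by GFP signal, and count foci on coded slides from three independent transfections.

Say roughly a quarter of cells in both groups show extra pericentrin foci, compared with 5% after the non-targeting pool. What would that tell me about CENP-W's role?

Grouping by GFP only works if the siRNAs recognise the transgene. A catalogue pool targets the native mRNA, and full codon optimisation will usually put several mismatches in each coding target site, while native UTR sites will be absent. Your transgene is therefore very probably resistant. Bright and dim cells would differ in transgene expression while losing endogenous CENP-W to a similar extent.

That makes this an unintended rescue experiment. If CENP-W loss causes the extra foci and the fusion works, bright cells should be protected. Equal rates could mean an off-target effect, or a real CENP-W phenotype that the fusion cannot rescue.

Align the siRNAs against the construct, measure endogenous and transgene transcripts separately, and test the individual siRNAs in parental HeLa, with rescue by resistant, untagged CENP-W.

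As it stands, you would know that this pool raises extra foci from 5% to about 25%, but that would neither establish nor exclude a role for CENP-W in pole integrity.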